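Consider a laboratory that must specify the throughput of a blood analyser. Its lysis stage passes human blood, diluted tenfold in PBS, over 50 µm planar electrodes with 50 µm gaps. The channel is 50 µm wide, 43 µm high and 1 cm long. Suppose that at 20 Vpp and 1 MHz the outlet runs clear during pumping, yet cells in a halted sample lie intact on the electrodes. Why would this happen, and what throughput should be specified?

Stationary red cells can settle on electrode centres and remain unlysed in a chip that visibly lyses flowing cells. This behaviour rests on only a passing observation, and its cause is unsettled. Negative dielectrophoresis probably pushes resting cells away from the strong fields at the electrode edges. Alternatively, flow may help tear membranes that the field has weakened. What is established is that clearing under flow needs the field, and that neither shear nor bulk heating alone explains its onset.

The halted sample therefore cannot set the throughput, and could wrongly suggest that the stage is useless. Obtain the figure as follows.

1. Pump for 10 seconds without power and verify that intact cells exit.
2. Apply the voltage while filming the widened inlet and outlet together at 30 frames per second.
3. Record clearing when moving cells disappear from the outlet while continuing to enter the inlet. Allow up to about 20 seconds, because faster flow can take longer to clear despite its shorter transit.
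4. Follow the outlet temperature with a calibrated sensor. Stay well below 55 °C, at which heat alone ruptures red cells. An uncooled chip can reach this within a minute.
5. Switch off and verify that cells reappear. Let the chip cool, then repeat at other voltages and speeds.
6. At the preferred setting, exclude upstream trapping by measuring released haemoglobin or counting effluent cells, including a power-off flush.

Faster flow requires more voltage. In this channel, expect 20 Vpp to give visually complete lysis up to roughly 50 mm/s, while as little as 16 Vpp serves at slow flow. Multiply the mean speed by the cross-section to obtain throughput. A mean of 50 mm/s through 0.050 mm by 0.043 mm is about 0.11 µL/s, or 6.5 µL of diluted blood per minute.

Specify a throughput somewhat below the highest that gives confirmed lysis under flow at a safe temperature.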